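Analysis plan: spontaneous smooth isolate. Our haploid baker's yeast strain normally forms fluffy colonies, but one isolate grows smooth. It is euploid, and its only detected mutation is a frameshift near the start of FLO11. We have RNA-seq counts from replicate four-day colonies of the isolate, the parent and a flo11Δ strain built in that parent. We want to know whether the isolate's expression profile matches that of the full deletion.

We will compare the isolate directly with flo11Δ. That deletion misleads when it stands in for smoothness, because it alters many genes, including FLO11's own regulators, while losing colony structure can alter very few. Estimating a shape effect would require a smooth mutant that keeps expressing FLO11, such as cis3Δ. Here the mutation lies in FLO11 itself and the question concerns losing that gene, so flo11Δ is the right reference. We will calculate both strains' log2 fold changes against the parent, plot them together and test for differences, leaving out FLO11 itself.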